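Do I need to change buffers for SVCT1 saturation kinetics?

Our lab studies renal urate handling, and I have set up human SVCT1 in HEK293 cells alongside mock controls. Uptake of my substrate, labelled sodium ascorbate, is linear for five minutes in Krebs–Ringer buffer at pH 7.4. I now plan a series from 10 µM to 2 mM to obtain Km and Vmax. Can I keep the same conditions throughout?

Yes, you can. A buffer change becomes useful when the substrate is urate, which is hard to dissolve at neutral pH in the millimolar amounts SVCT1 requires. Brief urate uptake is about as fast at pH 10, so that series can be moved there after a tracer check. Your substrate is sodium ascorbate, which dissolves easily far above 2 mM. You have no solubility problem to solve, so stay at pH 7.4.

Make the solutions fresh, because ascorbate oxidises, and keep sodium and pH constant across the series. Space the concentrations so that several lie on each side of the bend, and confirm that five minutes is still within the linear period at the highest one.

Convert counts to amounts using each solution's specific activity, divide by protein and time, and subtract the mock rate at every concentration. Fit v = Vmax × S/(Km + S) by nonlinear regression. Provided that your top concentration is several times the fitted Km, report both constants with their confidence intervals in the usual way.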